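The sensor I've been reading about is meant to detect a peptide by lighting up when it binds. Built into positively charged fibers, then emptied and refolded in low salt, it stays dark, probably because negative residues around its pocket grip the scaffold. High salt helps. What interests me is that a support can apparently compete for the molecule it carries.

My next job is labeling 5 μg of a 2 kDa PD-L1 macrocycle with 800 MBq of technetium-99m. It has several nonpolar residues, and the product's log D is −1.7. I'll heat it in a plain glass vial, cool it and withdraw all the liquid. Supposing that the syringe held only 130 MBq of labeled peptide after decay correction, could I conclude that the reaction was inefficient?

I would be judging a dilute product solely by what leaves its container. Surfaces can capture such molecules through an accumulation of weak bonds. If my vial acts as the scaffold does, perfectly good tracer would be unavailable, and I would waste days adjusting chemistry that already works.

So I couldn't conclude that. Even with nearly complete labeling, ordinary glass can withhold more than four fifths of this sort of peptide, negative log D notwithstanding. The size is uncertain, so I'll count the emptied vial and run chromatography on the liquid. A hot vial beside pure product would point to adsorption.

I won't borrow the salt remedy, which addresses charge, when my peptide has greasy patches. I'll use silanized glass and compare 5, 15 and 30 μg with the untreated preparation. At 15 μg I'd have about 107 GBq/μmol, within the intermediate range of roughly 100–300 where tumor uptake can peak. The carrier therefore needn't hurt, and I'll keep it if recovery and biodistribution bear that out.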